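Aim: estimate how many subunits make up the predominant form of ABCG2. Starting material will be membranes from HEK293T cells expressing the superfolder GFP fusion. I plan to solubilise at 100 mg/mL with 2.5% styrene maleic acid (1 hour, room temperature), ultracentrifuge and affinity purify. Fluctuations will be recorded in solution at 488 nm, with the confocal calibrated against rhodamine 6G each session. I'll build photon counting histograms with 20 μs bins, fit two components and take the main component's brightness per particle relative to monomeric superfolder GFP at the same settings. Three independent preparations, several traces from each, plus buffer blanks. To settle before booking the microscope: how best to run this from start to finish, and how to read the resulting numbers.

I'll start with what the polymer does besides dissolving membrane. Could it split complexes or capture neighbours? ABCG2's subunits share an extensive interface and a disulphide, so wholesale splitting is unlikely, although loose higher assemblies could separate. A roughly 10 nm disc has little room for a second transporter. Co-capture would need to be common to change the main component, and occasional aggregates should fall into the brighter one.

What else touches the sample? Residual polymer hinders affinity binding and precipitates with magnesium or acid, imidazole can add background, and glass adsorbs dilute protein. Dialysis, blanks and passivation should keep these effects small. Acid also dims GFP, but superfolder GFP should tolerate an hour's extraction at pH 8.

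Then there is the label, which isn't always fluorescent. If roughly 70 to 80% is active, the brightness ratio is 1 + p(n − 1), with p the active fraction and n the subunit count. That lowers the ratio without confusing dimers with tetramers. The 20 μs bins are short against free GFP's roughly 100 μs transit, so they add only a small bias.

I'd go ahead, extracting at pH 8 without divalent cations or reductant, diluting before affinity capture, then dialysing and spinning again. I'd calibrate with rhodamine in a separate well and measure sample and standard at a few to tens of nanomolar in identical buffer, at the same depth above passivated glass. I'd choose a power where brightness is still linear, record 30 to 60 second traces, and account for background and detector dead time. After confirming that the main component holds most particles, I'd read a ratio near 1 as monomer, roughly 1.6 to 2 as dimer and 3 to 4 as tetramer, with intermediate values possibly reflecting mixtures. I expect a little under 2, meaning the predominant extracted form is a dimer.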